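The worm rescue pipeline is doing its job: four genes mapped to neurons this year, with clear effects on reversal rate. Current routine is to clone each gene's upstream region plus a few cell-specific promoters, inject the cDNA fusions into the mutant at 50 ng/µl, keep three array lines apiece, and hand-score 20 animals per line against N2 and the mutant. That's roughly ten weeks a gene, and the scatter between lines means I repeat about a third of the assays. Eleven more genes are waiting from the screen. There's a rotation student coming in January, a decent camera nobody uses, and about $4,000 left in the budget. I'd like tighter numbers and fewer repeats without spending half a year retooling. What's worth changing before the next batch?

I'd put the camera to work and lower the injection concentration, keeping the rest of a pipeline that is delivering. Your scatter probably comes mostly from array dosage and mosaicism, with scoring and day effects on top.

Try the rescue constructs at 5 to 10 ng/µl, made up to 100 ng/µl with your co-injection marker and carrier DNA, and go back up if rescue is weak. Add SL2::GFP after the cDNA so you can choose lines, and check animals after the assay, for expression in the right neurons. Keep three lines, and score their non-transgenic siblings as matched controls. Putting your usual promoters into one Gibson or Golden Gate backbone will also let you clone all eleven genes in batches.

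Spend roughly $500 to $1,000 on a stand, lens and diffuse backlight, and use free software such as Tierpsy. Filming 10 to 15 worms per plate makes 50 or 60 per line realistic. Spread those over three days with N2 and the mutant each time, and treat the plate as the replicate. Fix age, plate dryness, temperature and especially time since transfer, because reversal rate falls steeply over the first 15 minutes or so off food. Before switching, check the tracker against blind hand scores for one gene you've already mapped.

Single-copy insertion by MosSCI or CRISPR gives the most consistent lines, but doing it for every promoter is the retooling you want to avoid, and weak promoters may no longer rescue. Save it for dosage-sensitive genes or the decisive construct for a paper. If your existing data show the same lines consistently high or low across days, and dilution doesn't help, bring it in sooner. If their ranking shuffles, the assay is the better investment.

Get the camera recording before January, then give the student the validation and two genes. The remaining money is best spent on cloning reagents and synthesis of awkward cDNAs.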